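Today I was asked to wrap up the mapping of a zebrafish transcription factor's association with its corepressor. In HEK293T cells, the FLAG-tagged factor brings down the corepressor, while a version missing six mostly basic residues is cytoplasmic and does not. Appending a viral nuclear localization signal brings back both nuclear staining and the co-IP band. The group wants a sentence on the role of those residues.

I should mutate the third residue of the native motif's four-residue import core before writing that sentence. The viral signal is also basic and might replace the motif in binding, wherever it sits, so the rescue leaves the question open. Importin usually tolerates third-position changes. I will make an alanine version and a milder one, add no extra signal, verify nuclear staining, and repeat the co-IP alongside wild type and the deletion. A nuclear mutant that loses the corepressor indicates a role beyond import. Retained binding clears only those substitutions.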